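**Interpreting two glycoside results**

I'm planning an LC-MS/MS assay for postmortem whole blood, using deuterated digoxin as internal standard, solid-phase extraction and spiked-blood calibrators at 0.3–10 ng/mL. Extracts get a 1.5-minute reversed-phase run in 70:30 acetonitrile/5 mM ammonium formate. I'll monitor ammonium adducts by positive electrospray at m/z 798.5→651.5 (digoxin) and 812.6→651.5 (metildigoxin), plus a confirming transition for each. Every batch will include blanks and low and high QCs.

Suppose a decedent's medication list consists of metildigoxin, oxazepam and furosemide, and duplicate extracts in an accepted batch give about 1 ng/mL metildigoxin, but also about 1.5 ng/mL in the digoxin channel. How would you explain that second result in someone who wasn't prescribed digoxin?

Metildigoxin is digoxin with a methyl group on its terminal sugar, and the body removes that group by O-demethylation, mainly in the liver. People taking it therefore carry both compounds, and digoxin can equal or exceed the parent during continued treatment.

Your short, strongly organic run will probably barely separate them, so I did consider whether metildigoxin could feed the digoxin channel through their shared product ion. However, the precursors are 14 units apart, in-source conversion of one to the other is implausible, and cross-talk or isotope overlap should contribute a few percent at most. You would need about 150%. Oxazepam, furosemide and their glucuronides are much too light to match these transitions, and any suppression of digoxin is largely corrected by its deuterated standard. A metildigoxin-only sample would document selectivity during validation.

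Provided the confirming ion ratio matches, I would report about 1.5 ng/mL as real digoxin, most likely formed from the prescribed metildigoxin. It gives no reason to infer a second medicine or a dispensing error, although the assay cannot identify its origin. Both compounds are active, so consider them together, at roughly 2.5 ng/mL. Postmortem redistribution can raise that figure, and it does not by itself establish poisoning.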